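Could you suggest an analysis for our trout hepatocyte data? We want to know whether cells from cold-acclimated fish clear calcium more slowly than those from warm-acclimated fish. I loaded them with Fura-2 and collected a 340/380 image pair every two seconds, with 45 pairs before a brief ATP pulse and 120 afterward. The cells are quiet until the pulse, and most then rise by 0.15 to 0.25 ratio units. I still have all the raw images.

Fura-2's two signals can fade at different speeds, so their ratio may move even while calcium is steady. With responses as small as yours, an upward creep could pass for slow clearance, and a downward one for fast clearance. Subtracting a fixed resting value leaves that error in place.

Treat each recording separately. Align the images, subtract background, and average the ratio over the area covered by hepatocytes. Fit D(t) = a·exp(−bt) to the first 45 pairs only, with b free to be positive or negative. Resist including the end of the run, because any lingering calcium there is exactly what you want to study.

Project D through all 165 pairs and convert each cell's ratio R to R(t)·D(0)/D(t). Now subtract its corrected resting mean, locate the peak A at tp, and fit A·exp[−(t − tp)/τ].

Before comparing τ between groups, confirm that cells which ignored ATP remain level to the end. Also repeat the calculation at both ends of b's confidence interval. If that erases the acclimation difference, these recordings cannot establish it.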